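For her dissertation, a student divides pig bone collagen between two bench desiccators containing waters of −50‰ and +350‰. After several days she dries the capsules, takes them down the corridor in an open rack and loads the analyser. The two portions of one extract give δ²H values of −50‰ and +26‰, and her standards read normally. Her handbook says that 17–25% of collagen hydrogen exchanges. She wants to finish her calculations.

Paired portions share the same non-exchangeable hydrogen, so their difference reveals the fraction that appears to exchange under the particular procedure used.

Question 1. When would the handbook's range mislead her?

It would mislead after online equilibration for two hours at 60°C in an evacuated autosampler, where about 6% is typical. The higher range is mostly from offline methods, possibly because samples pick up moisture again.

Question 2. Does that concern apply here?

It does not, because bench equilibration followed by transfer through air is itself offline. Taking the fractionation factor as 1, her fraction is the portion difference divided by the water difference, or 76/400 = 0.19. She can accept the agreement with her handbook.

Question 3. What should she report?

She should apply the ordinary correction, (δtotal − f × δwater)/(1 − f), which gives (−50 + 9.5)/0.81 = −50‰. She should also state her fraction, fractionation factor and procedure. Since laboratories obtain mixed results, she should check the fraction for every extract from its own pair.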